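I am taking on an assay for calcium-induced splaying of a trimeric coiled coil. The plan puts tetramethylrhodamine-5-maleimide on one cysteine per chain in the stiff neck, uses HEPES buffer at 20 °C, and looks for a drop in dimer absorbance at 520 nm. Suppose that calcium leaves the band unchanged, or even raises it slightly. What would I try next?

I would be relying on contact between labels that can scarcely move independently of their support. When such a support relaxes, the labels get farther apart but also better able to adopt a matching orientation. Those effects can cancel, or the second can win.

A splaying neck might therefore keep its rhodamines stacked, and I'd wrongly write off the protein as unresponsive. This probably explains why the band grows on opening at one channel gate. In my trimer it's just a possibility to test.

My next move would be homo-FRET anisotropy, because stacking can't separate closeness from freedom to align. I'd label at 0.1 and 0.6 dye per chain and titrate calcium into both. Splaying should weaken energy transfer and raise the heavily labelled sample's anisotropy, while the sparse one stays level. I'd accept that reading only with constant mean lifetimes across all samples, and use the 520 nm band solely as a marker checked against known states.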